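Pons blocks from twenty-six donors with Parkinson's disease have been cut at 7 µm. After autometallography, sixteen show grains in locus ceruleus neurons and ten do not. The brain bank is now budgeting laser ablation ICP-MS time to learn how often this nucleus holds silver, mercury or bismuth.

Staining requires reactive inorganic deposits, whereas ablation counts an element in any form, given enough of it. Hence grain-free tissue can map positive, and sparse deposits can stain without mapping. Neither test can select cases for the other, so map all twenty-six. Budget for metal, chiefly silver, in half or more of the unstained donors. Evidence is limited and chemical form is only the probable explanation, so check your own fraction.

By the same logic, mapped silver need not have seeded any grains. Before claiming it did, confirm that potassium cyanide pretreatment, safely handled, abolishes staining on an adjacent section.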